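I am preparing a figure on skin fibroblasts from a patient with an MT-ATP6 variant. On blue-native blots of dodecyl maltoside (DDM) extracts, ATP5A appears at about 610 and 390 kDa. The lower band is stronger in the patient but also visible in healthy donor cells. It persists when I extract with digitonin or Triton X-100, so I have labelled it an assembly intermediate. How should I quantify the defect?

Remeasure by high-resolution clear-native PAGE before keeping that label. All three detergent conditions included Coomassie G-250, which can itself dislodge F1 from Fo and give a 390 kDa band. Its presence in healthy cells is a warning. This artefact is known only qualitatively and could affect the patient differently, so your existing blots cannot be corrected.

Prepare fresh extracts at matched DDM-to-protein ratios, adding glycerol and Ponceau S but no Coomassie. Resolve 5–10 µg on a cold 3–12% gradient, retaining the front. Replace the blue cathode buffer with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, opposite 50 mM bis-tris-HCl, each near pH 7.0.

Estimate assembly semi-quantitatively as the 610 kDa signal divided by the summed ATP5A signal in that lane. Confirm the band with anti-ATP8, since an incomplete species can run near 550 kDa. Run part of one patient extract with dye as well. F1 confined to that run suggests an artefact, whereas F1 persisting without dye, alongside clean donor lanes, supports a real defect.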